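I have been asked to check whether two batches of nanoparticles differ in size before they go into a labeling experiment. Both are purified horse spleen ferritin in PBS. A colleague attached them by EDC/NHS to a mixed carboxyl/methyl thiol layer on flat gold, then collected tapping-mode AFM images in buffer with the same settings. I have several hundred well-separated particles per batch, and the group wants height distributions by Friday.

The usual approach is to measure the particles on the surface they came on, and its flaw is that the surface may have changed them. That matters for exosomes and other membrane-bound particles. This kind of monolayer probably drags their membranes flat, and rupture or selective capture may leave them looking about half their real diameter, even after a volume correction. For those I would start again on mica with poly-L-lysine and glutaraldehyde, which tends to retain more vesicles and preserve more height.

These samples are ferritin, though. It is a rigid protein shell, with no bilayer to spread or burst. I expect much the same height on either support, so I have no reason to remake the slides.

I will use the existing scans. I'll level each image with the particles masked, measure each isolated particle from the local background to its peak, and compare the two histograms and their medians. Heights suit the job because the tip broadens the widths of objects this small. The group can have its plots on Friday.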